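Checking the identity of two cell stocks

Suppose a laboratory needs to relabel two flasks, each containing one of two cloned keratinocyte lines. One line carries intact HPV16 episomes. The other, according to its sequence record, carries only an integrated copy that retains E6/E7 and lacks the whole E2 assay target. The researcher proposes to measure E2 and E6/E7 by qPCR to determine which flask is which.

In an uncharacterized cervical sample, a normal E2 to E6/E7 ratio is weak evidence against integration. The virus may have broken in another region, or abundant intact copies may conceal the loss. Such samples call for amplicons spanning E1 through L1, with negatives flagged at high load.

Here the sequence record settles both points. The only disruption of interest removes the E2 target, and the line that carries it has no intact copies to supply a signal. The ordinary ratio therefore separates the lines.

Extract DNA from each flask and run both assays in triplicate, including intact HPV16 plasmid and a no-template control. Convert Cq values to copies with a separate standard curve for each assay. Confirm that E6/E7 amplifies from both flasks, so that a failed extraction cannot be mistaken for a deletion, and divide E2 copies by E6/E7 copies.

Label the flask with a ratio near one as the episomal line, and the flask with a ratio near zero as the integrant line.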